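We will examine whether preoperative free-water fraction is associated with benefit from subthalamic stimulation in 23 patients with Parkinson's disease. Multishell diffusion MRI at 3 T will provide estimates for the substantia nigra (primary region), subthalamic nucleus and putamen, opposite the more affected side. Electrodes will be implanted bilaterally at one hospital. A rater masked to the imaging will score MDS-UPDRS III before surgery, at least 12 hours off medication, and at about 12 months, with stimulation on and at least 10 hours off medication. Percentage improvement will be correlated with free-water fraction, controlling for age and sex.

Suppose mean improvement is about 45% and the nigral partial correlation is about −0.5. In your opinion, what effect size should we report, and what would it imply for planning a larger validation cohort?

I first want to know how precise that correlation is. With 23 patients and two covariates, the Fisher-transformed standard error is about 0.24, giving a 95% interval of roughly −0.77 to −0.09 and p near 0.02.

Could selection have inflated it? The nigra was your primary region, so it isn't simply the best of three. Still, small studies that prompt follow-up tend to overestimate effects, which matters for planning.

I also wonder about the shorter postoperative washout. Residual medication could raise mean improvement slightly, but two hours would have to affect scores substantially, and in step with free water, to create this correlation. That seems unlikely.

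I would report the partial r of −0.5 with its interval: higher nigral free water is associated with less benefit, accounting for about 25% of the variance remaining after age and sex. The 45% improvement describes the overall treatment response. For 80% power at a two-sided 0.05, a true correlation of −0.5 needs about 31 patients, but I would plan around −0.3, which needs about 87. Recruiting roughly 100 to 110 would allow for dropout and unusable scans.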